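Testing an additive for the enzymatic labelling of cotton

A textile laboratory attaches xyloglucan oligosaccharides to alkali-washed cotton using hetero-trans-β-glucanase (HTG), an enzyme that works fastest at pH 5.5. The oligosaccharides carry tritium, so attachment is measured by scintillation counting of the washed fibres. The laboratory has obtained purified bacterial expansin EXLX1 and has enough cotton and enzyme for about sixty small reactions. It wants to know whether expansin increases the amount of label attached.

Counts arise when HTG cuts a cellulose chain and joins it to a labelled oligosaccharide. Expansin grafts nothing itself, so it is detected only through the extra counts that HTG produces in its presence. That gain is negligible at pH 5.5, where active expansin can appear useless. Expect the strongest stimulation at pH 4.5 and moderate stimulation at pH 6–6.8.

Choose the pH by the contrast between reactions with and without expansin.

1. Prepare triplicates with about 20 µg/ml expansin or matching buffer at pH 4.5, 5.5, 6 and 6.8, checking the pH in mock mixtures.
2. Include 0.33 mg/ml bovine serum albumin (BSA) throughout. It appears to stop HTG becoming immobilised on cellulose, a benefit that any added protein might otherwise provide.
3. Incubate for 24 hours at 22°C, stop with formic acid, wash away noncovalently bound label and count.
4. Subtract inactive-HTG blanks and calculate R = counts with expansin / counts with buffer.
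5. Adopt the pH with the largest reproducible R and counts well above background.

Genuine stimulation survives extra BSA. The pH pattern is unexplained and rests on limited evidence, so let the scan on cotton decide.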